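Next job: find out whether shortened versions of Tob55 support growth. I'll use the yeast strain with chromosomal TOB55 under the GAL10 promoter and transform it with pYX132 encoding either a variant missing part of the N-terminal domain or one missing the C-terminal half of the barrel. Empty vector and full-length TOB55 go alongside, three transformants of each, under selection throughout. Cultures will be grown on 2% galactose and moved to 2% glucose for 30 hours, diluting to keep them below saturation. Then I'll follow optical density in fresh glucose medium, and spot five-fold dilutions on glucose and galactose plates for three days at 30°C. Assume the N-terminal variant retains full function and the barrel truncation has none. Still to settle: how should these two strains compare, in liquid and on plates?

Tob55 is essential, so the obvious expectation is that once glucose shuts off the chromosomal copy, growth will depend on the plasmid. The N-terminal variant should behave like full-length TOB55, and the barrel truncation like empty vector.

What could undo this is native Tob55, either carried over from galactose or made by a leaky promoter, keeping the truncation strain growing. For that to hide the difference, enough would have to remain to support near-normal growth throughout the assay. Thirty hours at roughly two hours per doubling allows up to about 15 generations. Growth will slow as depletion takes hold, but even eight to ten doublings would dilute the starting protein roughly 250- to 1,000-fold, and keeping the cultures below saturation ensures that dilution continues. Forming a visible colony takes many more divisions. GAL10 is also tightly repressed in 2% glucose, so new synthesis should be very low. Finally, the empty-vector strain has the same carryover and leak, so it shows directly how much growth those can support.

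In fresh glucose medium, the N-terminal variant should therefore grow exponentially at about the full-length rate. The barrel truncation should already be severely slowed, with an optical density that creeps up or levels off alongside the empty vector.

On glucose plates after three days, the N-terminal variant should form colonies down the dilution series like the full-length control. The truncation and empty vector should give little or nothing, perhaps a faint film in the densest spots. On galactose, the chromosomal gene is switched back on and all four should grow, although the two depleted strains may lag or give fewer colonies after their time in glucose.

The straightforward expectation holds across the three transformants: the N-terminal variant rescues growth on glucose, and the barrel truncation does not.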